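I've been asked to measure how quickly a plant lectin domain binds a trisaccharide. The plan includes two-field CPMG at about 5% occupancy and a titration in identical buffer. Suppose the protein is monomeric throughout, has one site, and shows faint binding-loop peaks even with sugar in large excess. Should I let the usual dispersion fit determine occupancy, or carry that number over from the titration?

With lectins everyone worries about oligomers, but this one stays monomeric.

I'm less comfortable that the usual fit decides something without consulting the data, namely that both states have the same R2. When a real contribution has no place in a model, the available parameters shift to cover it, often with no visible misfit. Air-pollution accounting has this problem: omit gas combustion as a source, and the estimate for garbage burning rises while the fit barely changes, probably because it inherits shared chemical markers.

My omitted source would be relaxation from the complex moving among bound conformations, which the faint loop peaks suggest. Occupancy would take up the error. I couldn't guess the sign from the pollution case, but with short, weakly binding peptides the fitted occupancy falls, and Kd can be about ten times too high despite correct |Δω|. I can only suspect the same for a sugar. If it happens, I'll underestimate the association rate.

I'll carry the number over. First I'll see whether the peaks are weaker than remaining free-bound exchange explains, and whether warming restores them. Then I'll calculate occupancy from the titration Kd and total concentrations, hold it fixed, and fit both fields with separate free and bound R2. To test the suspicion I'll run the usual fit too. Hidden exchange should give an inflated Kd there, and high bound R2 at the faint loop residues in the fixed-occupancy fit.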